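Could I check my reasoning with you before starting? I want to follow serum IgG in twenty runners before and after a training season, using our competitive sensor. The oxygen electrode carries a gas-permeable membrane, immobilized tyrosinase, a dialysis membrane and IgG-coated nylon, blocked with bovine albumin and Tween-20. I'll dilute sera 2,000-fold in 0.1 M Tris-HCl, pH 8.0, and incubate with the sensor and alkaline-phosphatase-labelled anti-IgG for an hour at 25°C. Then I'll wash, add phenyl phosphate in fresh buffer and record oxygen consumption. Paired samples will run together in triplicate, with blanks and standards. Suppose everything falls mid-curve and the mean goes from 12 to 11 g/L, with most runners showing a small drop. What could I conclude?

I'll follow the signal first. Serum IgG competes with the IgG on the nylon for labelled antibody, so more IgG leaves less phosphatase bound. Phosphatase releases phenol, and tyrosinase consumes oxygen while oxidizing it. A fall in IgG should therefore increase oxygen consumption, which the standards convert back to concentration. After dilution, I'm comparing 6 with 5.5 μg/mL, on the responsive part of the curve.

Could something else in serum imitate that change? Runners' own alkaline phosphatase might vary with training, and serum contains substances that could affect tyrosinase. But these are diluted 2,000-fold and washed away before substrate is added in fresh buffer. They would have to persist at a level comparable to several percent of the specific signal, which seems very unlikely.

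I also wonder about sensor drift, since tyrosinase loses activity with use. Drift could matter for an 8% difference if the later sample were always read in the same order, but running pairs together with standards, and alternating their order, leaves little room for a consistent false drop.

The remaining issue is what a concentration means. Endurance training can expand plasma volume by several percent, and about 9% expansion would explain this whole change with no loss of circulating IgG. That would still be a real fall in serum concentration, but it limits the explanation I can attach to it. Rested, consistently timed samples, with haemoglobin, haematocrit and albumin, would help assess it.

I would conclude that serum IgG concentration fell modestly over the season, by about 1 g/L or 8%, provided the paired confidence interval supports it. The sensor is suitable for that comparison. Both means are well within the usual adult range, and the result alone would not show impaired immunity, reduced antibody production or that training caused the change.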